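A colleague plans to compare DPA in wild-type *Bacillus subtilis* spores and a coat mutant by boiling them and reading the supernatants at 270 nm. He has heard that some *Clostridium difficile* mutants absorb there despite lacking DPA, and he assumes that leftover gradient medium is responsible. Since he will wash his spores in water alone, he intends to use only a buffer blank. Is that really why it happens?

The cause is unknown. Nearly DPA-free *C. difficile* mutants can give high A270 even unboiled, but the material could come from either purification or the spores themselves. Skipping the gradient therefore guarantees nothing.

Although the effect isn't established in *B. subtilis*, checking costs one aliquot per preparation. He should hold that aliquot at 37°C while its twin boils for an hour, then read both supernatants. If unboiled values are low and both strains rise by similarly large amounts, this artifact isn't hiding a defect. Otherwise, he should measure DPA by terbium fluorescence before concluding anything.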